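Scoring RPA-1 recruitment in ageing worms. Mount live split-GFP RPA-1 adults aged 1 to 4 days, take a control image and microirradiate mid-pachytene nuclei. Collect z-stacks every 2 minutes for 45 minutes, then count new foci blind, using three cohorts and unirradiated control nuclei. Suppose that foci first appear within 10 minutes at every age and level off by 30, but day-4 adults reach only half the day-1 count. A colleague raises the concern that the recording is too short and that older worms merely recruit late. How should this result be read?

Read this as a real reduction in the number of RPA-1 foci formed in day-4 adults, with no sign of a delay. The 45-minute recording is long enough to support that conclusion.

The colleague's explanation makes a clear prediction. If older worms were simply late, their first foci would appear later, or their counts would still be climbing towards the day-1 level when imaging stopped. Neither happens. Foci appear within 10 minutes at every age, and the counts level off by 30. That leaves 15 minutes, or about seven further stacks, in which the day-4 nuclei could have begun closing a twofold gap and did not. To catch up, they would need a separate second wave of recruitment after a flat interval, and nothing in these curves suggests one. Longer imaging would ask a different question about later stages of repair.

The pre-irradiation image excludes foci that were already present, the unirradiated nuclei show what arises without targeted damage, and blind scoring across three cohorts guards against observer bias and an unusual batch of worms.

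Plot new foci per nucleus against time for each age, and compare the plateau counts between 30 and 45 minutes, treating nuclei as nested within worms and cohorts. Report that mid-pachytene nuclei in day-4 adults recruit RPA-1 on a similar timescale to those in day-1 adults, but form about half as many detectable foci.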